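When does a generous dose amount to almost none? Consider bacteria growing inside catheter pieces implanted under a mouse's skin. An active antibiotic can leave them untouched, probably because tissue plugs the tubes and keeps it out. Splitting the pieces before implantation gives the drug a fairer test.

Or consider a reagent meant to modify the inner face of a membrane transporter. Even in excess, it may block binding only partly, because too little crosses the membrane. Enough detergent reveals its full effect. In both cases, we know what was applied and merely assume what arrived.

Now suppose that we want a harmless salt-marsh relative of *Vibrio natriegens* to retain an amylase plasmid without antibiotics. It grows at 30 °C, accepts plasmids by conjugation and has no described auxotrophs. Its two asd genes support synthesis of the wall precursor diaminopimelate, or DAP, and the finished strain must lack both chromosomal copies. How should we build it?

The *E. coli* habit is to delete first and feed DAP meanwhile. That makes survival depend on delivery. DAP is our drug or reagent, the cell envelope is our plug or membrane, and the target is wall precursor assembly in the cytoplasm. In *V. natriegens*, feeding appears not to work, possibly through poor import. Its relative might likewise lose every mutant, leaving us blaming the editing.

We can't split open cells that must grow, so have them make DAP internally. Introduce a constitutive asd gene on the amylase plasmid before the last deletion, leaving out any guide target and the homology arms. Select for both that plasmid and the editing plasmid. Alongside, edit an empty-vector strain on DAP. If only the complemented strain gives deletions, confirmed by PCR and sequencing, failed feeding is the likely explanation.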